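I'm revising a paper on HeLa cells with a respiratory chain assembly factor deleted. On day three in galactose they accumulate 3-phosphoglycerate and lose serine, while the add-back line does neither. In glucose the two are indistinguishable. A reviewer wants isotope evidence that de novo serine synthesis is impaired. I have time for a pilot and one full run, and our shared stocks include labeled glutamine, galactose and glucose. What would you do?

Pulse your day-three galactose cultures with [U-¹³C₆]glucose for just 10 or 30 minutes, dropping a little concentrated stock into their spent medium with no wash. That window lets label flood 3-phosphoglycerate (3-PG) while giving the cells little time to recover. Your glutamine stock would leave 3-PG faintly labeled even after days, and galactose is a sluggish route into glycolysis.

Spend the pilot finding the minimum dose that enriches 3-PG well. For the full run, match cell numbers at harvest and quench three or more wells per line at each time. Analyze the phosphorylated intermediates by ion chromatography–MS and serine by HILIC–MS. Plot natural-abundance-corrected M+3 over total M+0 to M+3.

Show the reviewer 3-PG enrichment first. If both lines reach a similar, substantial level, lower phosphoserine and serine enrichment in the deletion supports a downstream block.

This assay is not widely validated, so present your unpulsed pools as evidence that the block came first. Avoid claiming absolute rates on galactose, and remember that a negative result could mean glucose reversed the defect within minutes.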